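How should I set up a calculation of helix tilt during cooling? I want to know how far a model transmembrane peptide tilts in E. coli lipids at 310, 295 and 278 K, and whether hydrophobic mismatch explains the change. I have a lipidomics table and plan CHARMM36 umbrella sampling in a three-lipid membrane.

Most people would take the top species for each headgroup and start sampling. That membrane can become too thick and ordered at 278 K, so your tilt change could partly reflect the lipid selection. Palmitoyl on every sn-1 raises saturation from roughly 37% to 50%, while omitting minor chains tightens packing further.

Instead, total the saturated, unsaturated and cyclopropanated chains across your whole table and preserve those shares with the headgroups. Replace native 18:1 Δ11 with oleoyl (Δ9), whose mid-chain bend makes up for lost diversity. Try 72% POPE, 23% PG with two cy17:0 cis-9,10 tails, and 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0. The PG deliberately lacks a saturated tail.

Reports on this approach are mixed, so first compare peptide-free patches with the full mixture at all three temperatures, replicating the coldest for microseconds. Begin umbrella sampling once area, thickness and trans dihedral fraction track the reference, allowing about 0.02 nm extra thickness when cold. If tilt depends on the peptide recruiting particular lipids, use the full mixture throughout.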